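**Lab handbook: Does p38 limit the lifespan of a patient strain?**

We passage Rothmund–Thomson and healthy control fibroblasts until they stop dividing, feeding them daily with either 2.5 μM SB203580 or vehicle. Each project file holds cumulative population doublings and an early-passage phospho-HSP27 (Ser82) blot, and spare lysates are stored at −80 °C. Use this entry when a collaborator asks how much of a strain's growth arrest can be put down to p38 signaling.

Before interpreting a growth curve, establish from a total MK2 blot that p38 was blocked in that strain.

1. **Retrieve paired vehicle and drug lysates from young, cycling cultures of every strain.** Senescence can push p38 activation in either direction, which confuses late comparisons.

2. **Probe for total MK2 first.** MK2 is p38's direct substrate. The filed HSP27 blot is insufficient because other kinases can phosphorylate Ser82, and the signal may hold steady in inhibited patient cells while dropping in controls. Phospho-p38 is no substitute, since the drug blocks catalysis and that band can even rise.

3. **Spread out the 45–50 kDa region and use a loading control outside it.** The two forms of MK2 run close together.

4. **Find the doublet in the vehicle lane.** Its upper member is activated MK2, and without it the test is inconclusive. Cells given 30 μM anisomycin for 45 minutes mark its position, and phosphatase treatment distinguishes it from an isoform.

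5. **Accept inhibition when the upper band vanishes and the lower band stays.** This is the deciding observation. You may record upper/(upper + lower) intensity, but no cutoff is validated. If the shift remains, check the stock and feeding records.

6. **Compare phosphorylated and total HSP27 if lysate permits.** Trust that readout only where it follows MK2 under daily dosing. Never increase the dose to erase it, as this invites off-target effects on growth.

7. **Compare final population doublings in the confirmed pairs.** A gain is consistent with a p38 contribution, although one inhibitor cannot prove it. An absent gain argues against that contribution only when inhibition has been confirmed.

Evidence for persistent phospho-HSP27 is sparse and qualitative, and neither its mechanism nor a link to RECQL4 loss is established. Check each new strain for yourself.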